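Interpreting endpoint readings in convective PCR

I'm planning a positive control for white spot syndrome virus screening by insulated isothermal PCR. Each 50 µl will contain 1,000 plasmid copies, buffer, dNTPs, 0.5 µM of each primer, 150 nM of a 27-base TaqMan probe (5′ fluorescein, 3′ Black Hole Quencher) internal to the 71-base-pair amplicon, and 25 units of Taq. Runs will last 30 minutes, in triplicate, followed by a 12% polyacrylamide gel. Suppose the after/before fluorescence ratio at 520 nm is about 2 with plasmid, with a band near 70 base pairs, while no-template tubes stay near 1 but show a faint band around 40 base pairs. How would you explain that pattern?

In insulated isothermal PCR, heating the tube from below drives convection, carrying the reagents repeatedly through melting, annealing and extension temperatures. When Taq meets a bound probe, its 5′ nuclease cuts it and separates fluorescein from the quencher. Fluorescence therefore reports copying of the probe's target sequence, while the gel shows any sufficiently abundant product.

Could a probe lying in the polymerase's path hinder amplification? It would have to resist removal, but Taq cleaves an ordinary TaqMan probe as it advances. At 150 nM with ample enzyme, any delay is negligible, and a visible band from 1,000 copies would itself show strong amplification.

The doubled fluorescence and band near 70 base pairs mean that your positive control has made the intended 71-base-pair product. The faint 40-base-pair band is almost certainly primer-dimer. It is about the length of two primers, forms readily with abundant Taq and no competing template, and lacks the probe site, so the ratio stays near 1. Contaminating target would instead give the full-length band and increased fluorescence.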